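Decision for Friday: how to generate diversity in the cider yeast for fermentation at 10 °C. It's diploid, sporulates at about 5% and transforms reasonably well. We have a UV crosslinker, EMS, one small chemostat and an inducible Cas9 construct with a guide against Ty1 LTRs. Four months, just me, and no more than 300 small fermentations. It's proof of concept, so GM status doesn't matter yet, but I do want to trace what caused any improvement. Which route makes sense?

I'd use the Cas9 Ty1 construct, followed by bulk enrichment at 10 °C. It tends to give a few rearrangements or loss of heterozygosity tracts per clone, which are easier to find and rebuild than scattered point mutations. That matters because 5% sporulation makes mapping by crosses slow.

Spend the first three weeks checking that it works, as Ty content varies between strains. Start with inductions of two to four hours, and don't aim for heavy killing. Prolonged induction can cost viability without adding many changes, probably because cutting drives loss of a single Cas9 copy and those survivors stop changing. Cure the guide plasmid and check a dozen survivors by pulsed-field gel or a few by long reads. Then enrich three independent pools and an uninduced control in apple juice at 10 °C for five to six weeks. I'd use serial batches, which resemble cider fermentation and allow replicates. The chemostat is better only if cold growth rate is all you want.

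Screen about 150 isolates by weight loss, retest the best 15 in triplicate, and keep the remaining fermentations for parent controls and validation. Sequence the best three to five and the parent with long reads, leaving the last month to start rebuilding the strongest candidate. Changes recurring across pools are your best leads.

If the pilot shows no rearrangements, switch to UV at about 30 to 50% survival with the same enrichment. It's easier to handle than EMS, though proving causation would probably overrun your four months.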